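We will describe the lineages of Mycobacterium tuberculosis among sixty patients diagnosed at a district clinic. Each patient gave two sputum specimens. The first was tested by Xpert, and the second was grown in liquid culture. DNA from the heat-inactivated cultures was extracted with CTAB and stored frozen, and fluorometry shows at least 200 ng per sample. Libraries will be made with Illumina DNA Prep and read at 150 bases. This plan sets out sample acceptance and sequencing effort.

Tagmentation needs double-stranded DNA in a compatible solution, and a yield measurement cannot guarantee that a library will form. This matters when diagnostic lysis reagents supply the DNA. Alkaline GenoLyse extracts can work after ethanol precipitation and bead clean-up, whereas Xpert buffer extracts can fail despite high readings. Such material calls for a PCR screen and a pilot of each reagent.

Here, Xpert buffer touched only the first specimen. All sequencing material comes from the second, through culture and conventional CTAB extraction. We will therefore follow the standard workflow without a compatibility pilot or extra precipitation.

1. We will normalise input by fluorometry and include a blank in each library batch.
2. We will check library concentration and fragment size before pooling.
3. We will allocate five million reads per sample. The ceiling on mean depth is reads × read length × mapped fraction ÷ 4.4 million, or about 136-fold if 80% map, and actual depth will be lower.
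4. We will assign lineages after reviewing mapping and depth, repeat inadequate libraries, and report any exclusions.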